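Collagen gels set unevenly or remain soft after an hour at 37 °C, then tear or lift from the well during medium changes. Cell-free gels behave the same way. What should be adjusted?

Adjust the neutralization first, since incorrect or uneven pH is the likeliest cause. Spot some leftover mixture onto narrow-range pH paper, aiming for 7.2 to 7.6.

- If the pH is off or setting is patchy, combine one-tenth final volume of 10x PBS with water and NaOH on ice, then add collagen and pipette slowly until uniform. Rat tail collagen in 0.02 N acetic acid needs about 23 µL of 1 N NaOH per mL of stock.
- If gels are uniformly soft at the right pH, raise the final collagen concentration to 2 to 3 mg/mL, calculated from your lot's value. Pepsin-treated collagen sets more slowly and softly, so allow 90 to 120 minutes or use acid-extracted collagen.
- If the stock is lumpy, expired or has been frozen, replace it.
- If firm gels still lift, precoat wells with 0.1 mg/mL poly-D-lysine. On glass, aminosilane followed by glutaraldehyde and thorough washing anchors them more strongly.

For a quick comparison, cast cell-free gels at 2 and 3 mg/mL with 0.8, 1.0 and 1.2 times the calculated NaOH. Leave them undisturbed and humidified at 37 °C for an hour, ideally on a prewarmed metal block. If none sets, try a new lot.

When feeding, exchange half the medium by hand, running warm medium down the wall, because vacuum aspiration tears even good gels.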